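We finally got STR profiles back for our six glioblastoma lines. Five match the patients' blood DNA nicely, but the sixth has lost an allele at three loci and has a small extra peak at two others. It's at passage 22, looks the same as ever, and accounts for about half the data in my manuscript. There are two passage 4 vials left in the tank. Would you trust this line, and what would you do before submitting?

It is probably the right line with some drift, but I'd check before submitting. Allele loss is common in glioblastoma, particularly on chromosomes 10 and 13. The extra peaks matter more, as they could be stutter, microsatellite instability or a minor contaminating line.

Ask the facility to review the electropherogram and calculate the match to blood, where 80% or more by the Tanabe method supports common origin. Peaks one repeat from a main allele suggest stutter or instability. Compare them with every line in your lab, and search the profile in Cellosaurus CLASTR. If both fit one neighbouring line, suspect a mixture, although that usually shows at more loci.

Thaw one passage 4 vial, leaving the other untouched. Handle it separately, bank five to ten vials early, and test for mycoplasma. Send its DNA alongside a fresh passage 22 extract and the original tumour, if available.

With half the manuscript at stake, I'd also repeat the central experiment on the early cells. If they match the patient, the result holds and there is no evidence of mixing, submit with the profiles and passage range reported. If contamination is confirmed, use stored pellets to date it and repeat the affected work from clean stock. If only the phenotype differs, repeat the key experiments at early passage and report the difference.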